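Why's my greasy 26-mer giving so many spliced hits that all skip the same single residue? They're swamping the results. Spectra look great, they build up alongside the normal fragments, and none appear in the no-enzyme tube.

My best bet is a synthesis impurity missing that residue, which is common in long, hydrophobic peptides. The proteasome cleaves it normally, and every fragment spanning the gap looks spliced. Those fragments need enzyme to form, so they give excellent spectra, accumulate over time and are absent from your control.

- Check the no-enzyme raw data for the intact 25-mer, extracting the parent mass minus that residue at several charge states. Your search may have excluded it by length. Confirm the gap by MS/MS, and extend the gradient if needed, since greasy peptides can stay on the column.

- Compare each suspect with its ordinary counterpart containing the residue. Matching ends and a roughly constant ratio over time support an impurity.

- If it's still unclear, digest an independently synthesised batch. Real splicing should persist at a similar level, whereas impurity products should change or vanish.

If the deletion is there, add it to your database as a second substrate and exclude its fragments from the spliced count. The remaining data should be usable after screening for other deletions.

For a clean repeat, request resynthesis with double coupling around that position and capping. Repurification often disappoints because the two peptides can coelute, which also lets the impurity hide behind a good purity certificate.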